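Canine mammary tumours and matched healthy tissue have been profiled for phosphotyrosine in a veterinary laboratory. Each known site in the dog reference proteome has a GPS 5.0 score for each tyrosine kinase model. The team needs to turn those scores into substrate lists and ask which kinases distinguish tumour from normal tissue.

Suppose two lists have S shared and U unshared sites. Their overlap is J = S/(S + U). Tightening retains fractions a and b respectively, giving J = S/(S + Ub/a). Overlap therefore rises whenever a exceeds b.

Human GPS tyrosine models show this rise, linking distant kinases, perhaps because familiar sites score highly for many. For dogs, calculate J at 15%, 9% and 4% false-positive rates. Minimise the number of kinases reaching about 0.5 while preserving usable coverage. Check for study bias by plotting strict assignments per site against database listings. Treat each predictor and class independently.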